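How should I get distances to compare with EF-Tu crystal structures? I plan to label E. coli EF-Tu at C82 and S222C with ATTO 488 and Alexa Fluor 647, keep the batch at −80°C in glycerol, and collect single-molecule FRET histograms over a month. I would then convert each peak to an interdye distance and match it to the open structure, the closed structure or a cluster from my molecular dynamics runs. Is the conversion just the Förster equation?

Yes, with corrected efficiencies, but first make sure each peak deserves a distance. Anecdotally, freezing and thawing this construct can unpredictably add a population at an efficiency of about 0.9 to 1, even after flash-freezing in glycerol. You would get a short distance that could be wrongly assigned to closed EF-Tu.

Record a reference from freshly labeled, never-frozen protein with GDP, where the open state dominates and extra high FRET stands out. Take your distances from fresh protein by default, and admit a thawed aliquot only if its GDP histogram matches that reference.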